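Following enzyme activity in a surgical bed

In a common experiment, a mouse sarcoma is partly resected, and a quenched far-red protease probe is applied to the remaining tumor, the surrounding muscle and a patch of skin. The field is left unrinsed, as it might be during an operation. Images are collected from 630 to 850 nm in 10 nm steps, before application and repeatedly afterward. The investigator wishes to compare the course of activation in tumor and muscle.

Treat the probe as two fluorophores. Its intact form emits residual light whose spectrum can differ from that of the activated form. A library with one dye entry mistakes most of this light for activity, and subtracting an early frame cannot correct for liquid that later collects in the wound.

Obtain four references at identical settings:

1. Measure intact probe on skin immediately after application. A tube sample serves only for comparison, because tissue can alter emission.
2. Measure activated probe on tumor at maximal activation, typically near 30 minutes.
3. Take the animal's autofluorescence from the pre-application cube.
4. Take the bare stage from that same cube.

Subtract the corresponding autofluorescence from the first two. Holding the library fixed, unmix each cube with nonnegative weights. Sum the activated component by region, subtract its pre-probe value, and divide by treated area and, if it varies, applied volume.

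Verify that activated signal stays low on skin and that an inhibitor suppresses it in tumor. Support for this approach comes from one probe and instrument, so compare fits with and without the intact entry. Where the spectra cannot be separated reliably, use one dye entry, baseline subtraction and an inhibitor control.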